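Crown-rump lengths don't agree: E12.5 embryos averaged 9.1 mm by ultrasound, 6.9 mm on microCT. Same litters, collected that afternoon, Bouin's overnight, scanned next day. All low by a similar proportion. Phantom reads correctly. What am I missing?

You're most likely seeing real shrinkage from the Bouin's. It can take roughly a quarter off linear dimensions in young mouse embryos, so it could explain your whole 24%. A consistent proportional loss with a correct phantom fits well. The amount varies between labs and may differ with stage and body region, so check it on your own embryos.

In order of likelihood, I'd consider these:

1. The tissue lost water. E12.5 embryos are very watery, and alcohol, strong iodine and drying in the scanner can add to the loss in Bouin's. Try 4% paraformaldehyde with 5% glutaraldehyde in PBS overnight at 4°C, which tends to shrink them much less. Weaker mixtures can preserve size yet let embryos distort in air. Use buffered iodine if you need contrast, and scan in 1% agarose in a sealed tube.

2. The embryos curled. Tighter flexion shortens crown-rump length without equivalent tissue shrinkage. Compare a head dimension in both sets of images. If it has fallen much less than 24%, posture is contributing, and head size or length along the back will serve you better.

3. The measurements use different endpoints. Ultrasound callipers can take in membranes or uterine wall, while an oblique CT slice can miss the full length. Reslice the CT to the true midsagittal plane and have one person remeasure a few embryos in both.

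The quickest way to separate these is to follow five or six embryos from your next litter through your current protocol. Photograph each side-on beside a scale, fresh in PBS, after fixation and just before scanning. Fresh lengths near 9.1 mm support the ultrasound, and the later photographs show where the length goes and whether they curl. If they're already short when fresh, look at the ultrasound endpoints. If the drop appears only on CT, check drying and slice orientation.

Your existing scans are still useful for comparing identically processed groups. Report the lengths as fixed measurements, and avoid scaling organ volumes by a single correction factor, because tissues shrink unequally. Where you need true size, use the fresh photographs. For embryos already scanned, estimate fresh length by dividing by the fraction retained, about 0.76 if the photographs support the ultrasound, and report that factor too. Rescaling won't undo any change in shape.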